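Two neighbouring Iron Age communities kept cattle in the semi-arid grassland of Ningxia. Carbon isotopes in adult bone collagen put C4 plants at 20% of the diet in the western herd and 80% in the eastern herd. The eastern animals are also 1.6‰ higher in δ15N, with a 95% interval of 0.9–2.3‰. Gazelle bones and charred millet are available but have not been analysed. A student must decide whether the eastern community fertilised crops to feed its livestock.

Question 1. What would a quick verdict of "manured millet" get wrong?

Answer. It would credit farmers with enrichment that wild vegetation can supply. In such grassland, C4 herbs can naturally stand about 2‰ above adjacent C3 herbs in δ15N, ranging from around 1‰ for foxtail grass to around 5‰ for amaranth. Eating more of them raises both isotope values.

Question 2. How much of the difference is left for management to explain?

Answer. Calculate residual = observed difference − D × difference in C4 fraction, where D is the wild offset. With the default D of 2.3‰, this is 1.6 − 2.3 × 0.60, or about 0.2‰. Sampling error alone spans roughly −0.5 to 0.9‰, and uncertainty in D and diet widens that range. Natural pasture is sufficient, although crop feeding is not disproved.

Question 3. How should the student test this conclusion?

Answer. Published offsets are inconsistent, so she should recalculate with 1–5‰, zero and negative values. She can estimate D locally by regressing gazelle δ15N on C4 fraction, and examine the millet directly for enrichment.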